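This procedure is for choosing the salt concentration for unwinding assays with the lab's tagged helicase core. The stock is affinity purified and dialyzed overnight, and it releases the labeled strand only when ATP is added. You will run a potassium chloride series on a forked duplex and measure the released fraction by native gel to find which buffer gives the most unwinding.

Use the stock as it is. Further dialysis is called for when a preparation unwinds without added ATP, as the tagged Wildcat Gp80 core does after a single overnight dialysis. This stock already works only with ATP, so standard purification is enough.

1. Prepare the salt series with all other components fixed, counting the salt in the protein stock, so that only one variable changes.
2. Add equal amounts of protein and duplex to each tube, because both affect the fraction unwound.
3. Include a protein-free tube at each salt concentration, since salt changes duplex stability, and retain the routine control without ATP.
4. Start the reactions with 4 mM ATP and stop them at the same time point, early enough that complete unwinding does not hide differences.
5. Run a heat-denatured sample alongside them to locate the free strand.
6. Divide released-strand signal by total lane signal and correct for the protein-free background, which allows for uneven loading and spontaneous separation. Choose the buffer with the highest corrected value.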